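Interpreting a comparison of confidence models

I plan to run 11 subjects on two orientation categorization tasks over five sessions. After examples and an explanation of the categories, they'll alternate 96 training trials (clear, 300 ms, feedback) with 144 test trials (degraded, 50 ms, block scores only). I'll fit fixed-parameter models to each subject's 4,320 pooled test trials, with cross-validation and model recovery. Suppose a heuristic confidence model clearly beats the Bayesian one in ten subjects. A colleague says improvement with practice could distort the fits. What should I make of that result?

Take it as good evidence that the heuristic describes your subjects' confidence better than the Bayesian model you tested. Practice is unlikely to explain that result.

Some improvement may occur, but learning the categories should happen mostly early, helped by the explanation, examples and training before testing begins. Test trials give no trial-by-trial feedback, which limits further tuning of responses. Any gradual gain in sensitivity means that the fitted noise parameters represent an average across sessions.

Both models are fitted to that same mixture of trials, and both assume fixed parameters. To reverse the ranking, learning would have to make a Bayesian observer's confidence boundaries depend on stimulus reliability in the particular way your heuristic predicts, and do so strongly in nearly everyone. Modest drift would mainly blur the boundaries, costing both models some fit.

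Cross-validation guards against a win through overfitting, and successful model recovery would confirm that the design distinguishes the candidates. Report the pooled comparison, with each subject's score difference and the advantage in ten of eleven.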